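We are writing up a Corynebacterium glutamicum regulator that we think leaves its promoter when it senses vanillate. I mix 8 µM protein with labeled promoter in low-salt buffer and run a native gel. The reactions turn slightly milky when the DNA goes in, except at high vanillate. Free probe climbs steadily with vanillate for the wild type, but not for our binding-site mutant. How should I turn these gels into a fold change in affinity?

The milkiness that vanillate prevents suggests that your protein precipitates with DNA. Preventing precipitation would raise free probe by itself, so fitting that band could greatly overstate the affinity loss. Your mutant would fail to respond under either explanation.

1. Titrate against unrelated DNA of matching length. If it disappears too, suspect nonspecific aggregation.

2. Rescan with the wells in view. Scale free probe, discrete complex, well signal and smear to the probe-only lane's total, and treat the shortfall from one as missing. Release should cost you complex, whereas solubilization draws on well or missing signal.

3. Spin both proteins with and without DNA and vanillate, checking pellets and loss of signal from solution.

4. Most importantly, lower the protein or adjust salt or detergent until little pellets, so that your concentrations are trustworthy. Then collect full thermophoresis curves on cleared samples with no ligand, saturating vanillate and an analogue that does not bind.

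Your fold change is Kd with vanillate over Kd without. It supports release only if it stands well clear of replicate variation and whatever the analogue does.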